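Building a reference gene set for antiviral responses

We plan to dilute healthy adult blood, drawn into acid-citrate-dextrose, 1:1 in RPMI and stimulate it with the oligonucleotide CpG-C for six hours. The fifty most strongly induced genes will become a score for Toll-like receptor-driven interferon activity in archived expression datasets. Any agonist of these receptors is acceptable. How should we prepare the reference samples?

1. Replace CpG-C with R837, which induces interferon genes in this assay. CpG-C does so in isolated mononuclear cells, but in six-hour citrated adult blood it induces mainly inflammatory genes, so your score would track inflammation.
2. Because labs differ on this, pilot both compounds in blood and matched mononuclear cells, with medium-only and R848 controls. R848 shows whether the blood can mount an interferon response.
3. Measure the interferon-stimulated genes IFIT1 and MX1. Build the reference from R837-treated blood once both rise at least twofold over medium.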